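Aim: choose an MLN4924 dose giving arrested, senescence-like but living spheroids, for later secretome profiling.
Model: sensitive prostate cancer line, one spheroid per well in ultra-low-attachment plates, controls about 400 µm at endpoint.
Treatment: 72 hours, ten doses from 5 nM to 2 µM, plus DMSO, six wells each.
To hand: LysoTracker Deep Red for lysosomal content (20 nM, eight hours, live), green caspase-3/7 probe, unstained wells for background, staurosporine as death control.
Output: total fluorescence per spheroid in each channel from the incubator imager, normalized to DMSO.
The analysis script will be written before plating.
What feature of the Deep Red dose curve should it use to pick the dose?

The dye has to get from the medium into a spheroid before it can report anything. Eight hours helps, but a 400 µm control may still stain less completely than a small or loosened treated spheroid, and the imager will collect less light from its interior. Your unstained wells take care of autofluorescence, though they cannot correct that difference in access.

Once inside, LysoTracker collects in acidic compartments, whatever produced them. The enlarged lysosomes of a senescent cell qualify, but so do autolysosomes in a stressed cell and compartments digesting apoptotic neighbours. MLN4924 can cause senescence, autophagy and apoptosis, so in a sensitive line the signal could rise in a spheroid that is starting to die. Later, as cells lose their pH gradients, the dye leaks away.

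The imager then adds up what remains, which is roughly cell number multiplied by dye per cell. An arrested spheroid with half as many cells, each twice as bright, would look identical to DMSO. A peak could therefore mark merely the dose where cell loss overtakes brightening, and an inflection is no easier to interpret. Dividing by size helps, but still cannot separate senescence from the approach to death. That matters because dying cells would spill their contents into your secretome.

The green channel can make some of that distinction, with staurosporine showing what death looks like, although its total also depends on size. Arrest itself is more directly visible in brightfield images of the same wells over time.

So I would not let any feature of the Deep Red curve pick the dose. Have the script choose the lowest dose at which spheroids stay intact and stop growing over the final day, while caspase signal per area stays near DMSO. Report Deep Red per area as supporting evidence. Before profiling, wash out the drug at that dose and its neighbours and follow them through your intended collection period. Take the lowest that stays arrested without rising death, and if none does, change the exposure time before collecting medium.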